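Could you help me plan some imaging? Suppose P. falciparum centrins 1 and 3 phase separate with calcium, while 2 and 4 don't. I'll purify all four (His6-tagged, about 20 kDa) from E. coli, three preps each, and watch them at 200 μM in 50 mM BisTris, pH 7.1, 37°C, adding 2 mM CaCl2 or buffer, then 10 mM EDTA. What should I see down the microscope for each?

The first concern is that the His6 tag could alter which centrins condense. Histidine tags bind nickel, zinc and copper well, but calcium prefers oxygen ligands, such as those in the EF hands, and binds imidazole very weakly. The tag also carries little charge at pH 7.1. It could shift a saturation concentration somewhat, but reversing the pattern would require a protein to lie near its phase boundary at 200 μM, or about 4 mg/mL, and nothing here suggests that. Clustering by residual nickel should already be visible before calcium is added and in the buffer controls.

Calcium supply also deserves a check. With at most four sites per molecule, the protein can bind 0.8 mM calcium, leaving at least 1.2 mM over. BisTris binds calcium weakly, but the free concentration should still be roughly 0.1 mM or more, enough to substantially load functional EF hands. The 10 mM EDTA is a fivefold excess over calcium, and 50 mM buffer will absorb the protons released on chelation with only a small pH change, provided the EDTA stock is neutralized.

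Centrins 1 and 3 should therefore start clear and, within seconds to minutes of calcium addition, form round, refractile droplets, roughly one to several micrometres across. In DIC or phase contrast, these should fuse, settle and possibly wet the glass. EDTA should dissolve them within minutes, although aged droplets may stiffen and leave remnants, so it is best added soon after they form. Centrins 2 and 4 should remain clear with calcium and show no change with EDTA. All four buffer-only samples should stay clear, and the same pattern should appear in each of the three preps.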